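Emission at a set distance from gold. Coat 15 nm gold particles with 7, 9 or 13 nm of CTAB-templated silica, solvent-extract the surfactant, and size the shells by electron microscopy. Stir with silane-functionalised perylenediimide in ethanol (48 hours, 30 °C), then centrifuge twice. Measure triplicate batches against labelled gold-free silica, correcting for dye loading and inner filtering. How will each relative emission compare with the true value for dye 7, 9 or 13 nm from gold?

Your shell thickness sets the dye–gold distance only if the dye stays on the outside. Extracting CTAB opens pores roughly 2–3 nm wide, lined with silanols and extending towards the core. A perylenediimide silane is roughly 1 nm across its narrow dimension, and 48 hours is ample for it to travel 7–13 nm and graft inside. Centrifuging won't remove it once bound.

Would enough enter to matter? At typical mesoporous surface areas, the pore walls offer roughly three to five times the outer area. Grafting may favour pore mouths, but you would need nearly all the dye to stop there. Uniform filling would give mean distances of roughly 4, 5.5 and 8.5 nm. Gold particles this small mainly quench, and do so steeply at short range, so dye within a few nanometres will be almost dark without having to touch the metal.

Your controls don't repair this. The loading correction counts buried dye along with surface dye, while the gold-free silica has no metal to reveal where the dye sits.

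Expect all three relative emissions to fall below the true values for 7, 9 and 13 nm, probably with the largest proportional shortfall for the thinnest shell. Emission should still rise with thickness, so the curve will look convincing while overstating the range of quenching. For defined distances, use dense, non-templated silica and verify that it is sealed, for example by resistance of the cores to etching. Labelling before extraction may also help, provided the CTAB stays in the pores, which is doubtful in ethanol.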